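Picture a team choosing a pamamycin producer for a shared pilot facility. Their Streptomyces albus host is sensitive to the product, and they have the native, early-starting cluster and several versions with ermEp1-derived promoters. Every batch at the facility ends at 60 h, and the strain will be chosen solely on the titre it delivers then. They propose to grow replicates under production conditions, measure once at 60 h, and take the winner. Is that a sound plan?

Yes, it is. Let's think about when you would have grounds to object. With a self-toxic product and an early cluster in a heterologous host, these promoters can push production later and keep it running for days beyond the parent's peak. We don't know why. If you wanted to find out how much each strain could eventually make, sampling at the parent's best hour could cheat a slow starter, and you would follow all the strains over time before choosing a harvest.

Now look at what this team needs. The batch ends at 60 h, and only the titre at that hour counts. A clone that would overtake the others on day four never gets a day four. Its low reading at 60 h is an accurate account of what the facility would receive. And if the parent comes out on top, then the parent is the right strain for this process.

So they should match the inocula, run their replicates, measure at 60 h, and take the highest producer.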